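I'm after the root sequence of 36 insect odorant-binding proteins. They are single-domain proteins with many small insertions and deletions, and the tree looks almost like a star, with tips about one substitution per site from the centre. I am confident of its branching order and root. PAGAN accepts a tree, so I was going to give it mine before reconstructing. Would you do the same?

I would use MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover such deep roots better. In families like yours, a correct guide tree can worsen the root for PAGAN or Clustal Omega despite helping elsewhere. PRANK benefits throughout, so give it your tree for a second alignment. Reconstruct from both, untrimmed, on your own tree, and flag disagreements. Be wary of an overlong ancestor, because splitting true columns appears costlier than merging unrelated ones. Support is limited to simulations, so check root recovery on sequences simulated along your tree.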